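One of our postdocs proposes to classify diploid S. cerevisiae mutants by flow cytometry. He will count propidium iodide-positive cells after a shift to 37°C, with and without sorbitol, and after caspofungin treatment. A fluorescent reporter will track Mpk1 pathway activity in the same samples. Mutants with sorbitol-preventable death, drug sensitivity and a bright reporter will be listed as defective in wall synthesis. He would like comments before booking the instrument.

A list drawn straight from those gates could credit a glycerol export regulator with making the wall. The S288c rgc1Δ rgc2Δ diploid lyses when heated, is saved by sorbitol, is sensitive to caspofungin and keeps Mpk1 switched on, all because glycerol builds up inside it. A cytometer measures the same consequences of stress as plates and blots do, so counting more cells cannot resolve their cause. Whether such mutants will be rare or frequent in his collection is uncertain.

He should keep the cytometry for finding candidates and add four steps before naming any function.

1. The essential addition is an intracellular glycerol assay on every hit. He should use unstressed cells in logarithmic growth in YPD, separate them from the medium, and express the extracted glycerol relative to A600. Wild type supplies the normal value, and fps1Δ shows that the assay detects retention.

2. He should also run a digestion time course. Cells grown at 30°C are washed and adjusted to approximately A600 0.7 in water, then given Zymolyase 20T at a final 150 µg/ml. Wild type and tubes lacking enzyme are read in parallel. The rgc1Δ rgc2Δ diploid clears more slowly than wild type, contrary to what one expects of a wall synthesis mutant. A slow curve should be reported as resistance to digestion, with no claim about strength.

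3. For hits with several times the normal glycerol, he should construct homozygous gpd1Δ gpd2Δ versions and repeat the viability, drug and Mpk1 measurements. Both genes must go, as either deletion alone leaves the rgc1Δ rgc2Δ strain lysing.

4. A recognized wall mutant should undergo the same construction, since blocking glycerol production could conceivably rescue it as well.

He can book the instrument and call the output a list of wall-stressed strains. Hits with normal glycerol should advance to wall and signaling studies, while high-glycerol hits that are specifically suppressed should advance to Fps1 transport assays.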